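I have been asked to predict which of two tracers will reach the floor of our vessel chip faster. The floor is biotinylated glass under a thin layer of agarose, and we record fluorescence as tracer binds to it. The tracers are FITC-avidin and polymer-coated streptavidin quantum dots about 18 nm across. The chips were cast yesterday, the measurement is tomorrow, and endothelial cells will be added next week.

Can I rank these by size? That works only when tracers share a route. With living endothelium I would hesitate, because streptavidin dots appear to cross cell bodies and can show about four times the apparent permeability of avidin, which uses junctions. But tomorrow's chips contain no cells. Both tracers must diffuse through the same water-filled pores in the agarose, where the larger one moves more slowly and is hindered more. I will use the ordinary size ranking and predict that avidin crosses faster than the dots.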